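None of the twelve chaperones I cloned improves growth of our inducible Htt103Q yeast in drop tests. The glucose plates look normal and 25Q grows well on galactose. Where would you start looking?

I would first check whether the assay can show rescue at all, by running a known suppressor such as Sis1 in your chaperone vector beside 103Q with empty vector. Twelve failures suggest something shared, and your controls only show that loading and the galactose medium are fine.

Look at the 103Q empty-vector row. If even the densest spot is dead, toxicity may be swamping modest rescue. Use fivefold dilutions from log-phase raffinose cultures, photograph from days two to five, and try a strain expressing less 103Q. If it grows nearly like 25Q, there is little to rescue. Return to a frozen stock known to be toxic, since toxicity depends on the Rnq1 prion, and check that your construct lacks the protective proline-rich region.

If the chaperones are also galactose-inducible, 103Q may aggregate before they can act, so even a real suppressor can give only scattered colonies. Count any against empty vector, and also spot after an overnight preculture in selective 2% galactose, looking for even growth while identically treated empty vector stays inhibited. Retransform hits to exclude unrelated escapers.

Next, blot a few chaperones after six hours in galactose. If there is no protein, sequence the plasmids, checking promoter, start codon and tag frame, and make sure your medium selects for every plasmid. If they are expressed, consider the tag, since a C-terminal fusion blocks Ydj1 farnesylation and the Hsp70 tail that binds cochaperones. Retest those untagged.

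If Sis1 rescues and your proteins are expressed but fail even with preinduction, the negatives may well be real, as many chaperones do little alone. Try coexpressing Hsp40 and Hsp70 partners, or use a filter trap to look for aggregation changes that growth misses.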